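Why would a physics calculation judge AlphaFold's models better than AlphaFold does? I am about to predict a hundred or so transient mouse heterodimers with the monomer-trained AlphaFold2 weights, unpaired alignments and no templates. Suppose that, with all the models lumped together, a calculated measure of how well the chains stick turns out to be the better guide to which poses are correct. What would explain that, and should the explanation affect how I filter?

The reason is unsettled. The effect itself is that, in pooled models of this type, interface energy after constrained relaxation separates near-native from incorrect poses better than either pTM or interface pLDDT. Those two come out about even.

Energy may capture contacts and packing more faithfully. Its lead might also partly reflect differences in interface size between complexes, and plain interface area does discriminate well, though less well than Rosetta energy. Whole-model pLDDT is easier to explain: most wrong models have properly folded chains that are simply misplaced, so it tells you little.

You can act without knowing the cause. Use FastRelax with backbone and side chains constrained to the input coordinates and ramping disabled, then get the REF15 cross-interface binding energy from InterfaceAnalyzer. More negative is better.

Not every lab gets the same result, so model 20–30 comparable solved complexes, assign CAPRI grades, and compare ROC AUCs for energy, area and both confidence scores, resampling by complex. Go with energy unless something simpler clearly keeps up.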